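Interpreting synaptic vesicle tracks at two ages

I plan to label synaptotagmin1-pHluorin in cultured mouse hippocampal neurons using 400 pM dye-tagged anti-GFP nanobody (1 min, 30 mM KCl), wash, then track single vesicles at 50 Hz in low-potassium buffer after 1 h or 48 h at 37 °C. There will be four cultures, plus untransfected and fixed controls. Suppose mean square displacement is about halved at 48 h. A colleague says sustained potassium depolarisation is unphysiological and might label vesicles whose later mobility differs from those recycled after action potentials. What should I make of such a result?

I first ask whether potassium differs between the groups, and it doesn't: both get the same one-minute pulse and are imaged in low potassium. It might label a somewhat different mix of vesicles than action potentials would, but that starting mix is shared. To create the difference, an after-effect would have to double displacement a full hour later, whereas calcium and the associated phosphorylation mostly recover within minutes. I think that is unlikely.

Would measurement error cancel? The dye and acquisition are the same, and the fixed controls give me the localisation floor. A shared floor would shrink the ratio, so it wouldn't manufacture a halving.

The 48 h neurons could also be two days older. I would expect little effect in mature cultures, and staggering the labelling so that both groups are imaged on the same day removes the issue.

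I would therefore take the result as showing that vesicles carrying the label are substantially less mobile at 48 h than at 1 h. That fits progressive clustering or tethering, although it doesn't itself establish reserve pool identity. The colleague's point limits how far I generalise, and field stimulation would test that, but it doesn't undermine this comparison.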